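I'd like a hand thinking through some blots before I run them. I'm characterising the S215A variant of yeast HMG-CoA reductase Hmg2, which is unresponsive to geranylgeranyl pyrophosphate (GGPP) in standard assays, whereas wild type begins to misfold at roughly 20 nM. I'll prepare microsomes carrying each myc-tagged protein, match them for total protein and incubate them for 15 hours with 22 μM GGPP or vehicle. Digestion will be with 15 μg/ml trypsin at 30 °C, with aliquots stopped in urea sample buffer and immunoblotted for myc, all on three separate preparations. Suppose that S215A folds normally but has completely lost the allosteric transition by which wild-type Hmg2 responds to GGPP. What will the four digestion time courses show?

Let's draw four curves of full-length Hmg2 against time in trypsin. Normally folded Hmg2 still gets cut, so all four will fall, and what we're comparing is how fast. We'll normalise each to its own undigested lane, because matching total protein doesn't match Hmg2, and the stabilised variant may be more abundant.

We're using about a thousand times the GGPP concentration at which wild type starts responding, so could it disturb the membrane and expose both proteins nonspecifically? With microsomal lipid at very roughly a millimolar, 22 μM amounts to a couple of mole percent even if it all partitions in. That is well short of what usually solubilises a bilayer, so a general detergent effect is unlikely. The high dose could reveal a merely weakened response, but we've supposed that the transition is completely gone.

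Then we have the 15 hours, during which microsomal phosphatases could consume GGPP and the proteins could age. We'd have to lose around 99.9% of the ligand to fall to the threshold, which leaves a generous margin, and the vehicle samples age for just as long.

So we expect one fast time course and three slower, similar ones. Wild type with GGPP will lose its full-length band sooner, with earlier appearance and further cleavage of myc-bearing fragments. Wild type with vehicle, S215A with vehicle and S215A with GGPP will digest at about the same basal rate with similar fragments. The two S215A curves should overlap, even if their starting bands are darker than wild type's.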